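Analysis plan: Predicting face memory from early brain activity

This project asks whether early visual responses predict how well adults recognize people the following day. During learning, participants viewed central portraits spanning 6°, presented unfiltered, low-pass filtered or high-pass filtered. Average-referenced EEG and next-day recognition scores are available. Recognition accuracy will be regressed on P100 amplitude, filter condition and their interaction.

All amplitudes will come from PO7 and PO8. High-pass portraits can reverse polarity at O1, Oz and O2, which could create a spurious interaction. Because evidence is mixed and collapsed averages can conceal reversal, we will inspect all five sites condition by condition, measuring only where every condition peaks positively.

We will presume no ordering of amplitudes or latencies. One window, initially 60 to 140 ms, will be extended until it comfortably contains every condition's peak. Its highest local maximum preceding the N170 will supply the predictor for each participant, condition and electrode.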